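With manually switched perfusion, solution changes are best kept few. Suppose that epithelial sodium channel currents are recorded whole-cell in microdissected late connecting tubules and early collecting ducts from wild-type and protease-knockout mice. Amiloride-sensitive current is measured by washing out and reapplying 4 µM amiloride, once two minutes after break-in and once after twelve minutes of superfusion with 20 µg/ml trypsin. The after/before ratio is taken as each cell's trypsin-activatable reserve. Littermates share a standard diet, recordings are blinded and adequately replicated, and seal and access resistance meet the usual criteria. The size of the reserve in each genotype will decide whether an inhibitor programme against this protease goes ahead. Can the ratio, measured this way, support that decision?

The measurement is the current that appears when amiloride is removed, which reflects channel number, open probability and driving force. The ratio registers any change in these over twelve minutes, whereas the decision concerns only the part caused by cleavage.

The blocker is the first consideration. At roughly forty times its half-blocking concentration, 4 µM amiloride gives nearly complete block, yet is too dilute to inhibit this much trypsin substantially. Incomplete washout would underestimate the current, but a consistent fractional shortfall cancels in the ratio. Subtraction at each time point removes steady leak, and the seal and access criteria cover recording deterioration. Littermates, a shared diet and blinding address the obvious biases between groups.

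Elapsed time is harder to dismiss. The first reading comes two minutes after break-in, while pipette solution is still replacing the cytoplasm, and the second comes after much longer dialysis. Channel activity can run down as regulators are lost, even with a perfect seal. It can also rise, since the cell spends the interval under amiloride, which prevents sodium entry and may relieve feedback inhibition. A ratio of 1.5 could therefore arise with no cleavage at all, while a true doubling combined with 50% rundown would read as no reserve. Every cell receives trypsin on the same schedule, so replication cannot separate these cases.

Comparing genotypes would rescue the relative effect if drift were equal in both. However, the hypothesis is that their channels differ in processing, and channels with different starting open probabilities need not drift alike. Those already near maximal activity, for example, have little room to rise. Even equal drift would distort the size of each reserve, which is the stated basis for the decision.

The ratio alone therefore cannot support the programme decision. Vehicle recordings would account for the drift, but elapsed time also matters within the trypsin arm, where the issue is whether activation persists under continued proteolysis. Any loss caused by trypsin itself would be absent from vehicle cells and would escape correction.

Argument can expose that gap, but only experimental findings can fill it. Native tubule currents exposed to this concentration generally crest after some three to five minutes and then subside, perhaps because the channels are being degraded. The spontaneous drift in these segments is usually upward. By twelve minutes, the wanted signal has shrunk while the unwanted one has had longer to accumulate.

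I would move the second measurement to three minutes after trypsin is applied, with the reference taken one minute before application. These timings rest on limited evidence, so I would first cycle amiloride repeatedly in a handful of cells to confirm when the maximum occurs, then fix one time for all groups. The main series can still use few solution changes. Each genotype also needs interleaved vehicle cells read at that same time. The treated ratio minus the mean vehicle ratio is the estimate of reserve on which the programme should be decided.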